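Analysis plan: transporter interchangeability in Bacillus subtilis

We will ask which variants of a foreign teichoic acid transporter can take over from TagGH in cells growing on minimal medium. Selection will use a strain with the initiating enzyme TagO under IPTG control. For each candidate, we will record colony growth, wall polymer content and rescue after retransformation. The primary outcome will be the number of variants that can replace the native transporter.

Retest every hit on minimal medium with tagO under native control before counting it. Retransformation alone is insufficient, since most confirmed pneumococcal Cps23BJ flippase variants selected with induced entry fail with native entry.

Insert each variant at the native transporter locus while a spare tagGH copy is induced. Compare serial dilutions with and without inducer against native and unmutated foreign transporters. For variants growing uninduced, remove the spare to exclude leakage. Count those that retain growth and wall polymer toward the primary outcome, and tabulate the remainder as rescuing only under selection.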